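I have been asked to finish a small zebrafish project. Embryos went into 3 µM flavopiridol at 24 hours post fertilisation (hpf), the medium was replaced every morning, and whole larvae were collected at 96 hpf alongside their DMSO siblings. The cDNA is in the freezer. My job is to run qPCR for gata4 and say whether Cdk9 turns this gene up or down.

The only harvest comes three days into exposure. By then, polymerase II Ser2 phosphorylation can recover despite fresh drug, Cdk9 protein can rise, and gata4 can switch from reduced to elevated. Evidence for that timing is limited, so I will check ours. I need RNA and phospho-Ser2 blots from the first few hours and from harvest, each against same-age controls. I will read direction from the earliest sample with clearly reduced phosphorylation, since transcripts can rebound even under continuing inhibition. The frozen cDNA shows only a response to prolonged exposure.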